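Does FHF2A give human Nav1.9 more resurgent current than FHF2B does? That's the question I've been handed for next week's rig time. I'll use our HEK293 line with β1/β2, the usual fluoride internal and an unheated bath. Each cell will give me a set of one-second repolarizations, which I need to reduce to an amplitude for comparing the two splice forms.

Both groups will have Nav1.9's slow, sustained current, so the overall maximum after the tail could wrongly credit FHF2B with resurgence. I want the quick hump that the A-type form adds. I'll locate it on normalized overlays, measure from 4 ms until before the slow rise, and divide by the peak transient at −30 mV. That interval will do, though the true crest may precede it. The slow current arrives afterward, so subtracting it would shortchange the hump. I'll compare the early values and tabulate current after 990 ms separately.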